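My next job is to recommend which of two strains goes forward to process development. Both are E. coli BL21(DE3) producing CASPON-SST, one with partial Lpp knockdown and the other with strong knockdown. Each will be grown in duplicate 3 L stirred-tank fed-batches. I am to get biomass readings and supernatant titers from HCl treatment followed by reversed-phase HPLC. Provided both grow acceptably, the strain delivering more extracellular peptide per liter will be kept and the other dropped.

I could drop the better strain if I decide from those peaks. With strong knockdown in a reactor, acid treatment and HPLC often miss nearly all extracellular CASPON-SST. Partial knockdown isn't established as safe either, even if it gives a sizeable signal. Neither spiked standard nor agreement in microtiter cultures would show that I'm recovering what these cells release. I need SDS-PAGE titers for both strains from the first run.

At early, middle and late time points, I'll pellet the cells and put aside supernatant with no acid and no filtration. I'll request an uninduced knockdown culture of each strain, sampled at matching ages, to show me any host proteins that comigrate with the product.

The saved samples get heated in SDS sample buffer and loaded at several dilutions on 10–20% Tricine gels. Every gel needs its own dilution series of purified peptide. After Coomassie staining, I'll inspect the uninduced lanes. If one has a strong band at the peptide's position, I must confirm what my band is before assigning it a number.

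I'll measure just the intact band, in lanes that fall within the standards' linear range. Titer in g/L is band micrograms over microliters of original supernatant loaded. A lane holding 8 microliters of a fourfold dilution, for instance, counts as 2 microliters.

The same samples will go through HPLC. For any that read low, I'll run the prepared portion next to its untreated partner, matched for original supernatant. Loss of the band sends me to the preparation. If the band persists with no peak to match, I'll check its identity before investigating the separation. I'll accept HPLC for a strain only when it matches the gel, and ask for a new comparison if development alters medium, scale or knockdown strength.

Assuming acceptable growth, I'll recommend the strain with the higher harvest titer on the gels.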